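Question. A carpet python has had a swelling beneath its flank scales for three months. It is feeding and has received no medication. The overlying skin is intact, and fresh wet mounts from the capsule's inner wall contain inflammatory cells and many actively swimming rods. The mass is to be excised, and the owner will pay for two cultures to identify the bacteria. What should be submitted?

Model answer. Suppression by antibiotics is no concern, because the snake is untreated.

Sampling an old lesion does raise the question of whether the damage has outlived the agent. In pythons with months of sunshinevirus infection, the injured brain fails in culture, possibly because the injury is partly immune-mediated, so one cultures a filtered, high-load oral-cloacal swab and pooled liver and kidney.

For a lesion to mislead in that way, however, it must be short of living organisms. These rods are swimming, so they are alive in the very tissue to be sampled.

Culture the lesion as usual. Take two pieces of the inner capsule wall aseptically, before anything touches formalin, and send them promptly in suitable transport media, one for aerobic and one for anaerobic culture.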